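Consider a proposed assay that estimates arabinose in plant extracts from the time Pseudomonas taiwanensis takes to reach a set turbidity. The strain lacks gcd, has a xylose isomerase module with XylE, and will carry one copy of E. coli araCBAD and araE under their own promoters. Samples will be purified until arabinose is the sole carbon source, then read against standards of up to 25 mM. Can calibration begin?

Interference from other sugars would ordinarily be the first concern, but purification removes them.

Less conspicuous is the decision to augment a step that the system may already perform adequately. Output commonly rises with effort only up to a point, after which side effects outweigh the gain. Yeast geneticists encounter this when they nick both ends of a gene array to multiply its repeats. Making both nicks strong can yield fewer copies than leaving one weaker, possibly because repair cannot cope with simultaneous breaks.

The augmented step in this assay is sugar entry. If the added transporter delays growth, time to turbidity will partly reflect when a mutant happens to take over. A late well would be read as poor in arabinose, and the standards would scatter too.

In this strain background, araE can indeed impair arabinose growth, even in single copy under native control, while araCBAD alone supports good growth. Overexpression on induction is the probable explanation. The effect is not consistent across laboratories, so test for it before calibrating. Build a strain with only araC, araBAD and their shared promoter region, and compare independent clones of both designs on 24 mM arabinose and on glucose for up to a week. Choose the design with short, reproducible lags, then test it across the standards. Consider weakly expressed transport only if the minimal cassette fails at the lowest concentrations.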